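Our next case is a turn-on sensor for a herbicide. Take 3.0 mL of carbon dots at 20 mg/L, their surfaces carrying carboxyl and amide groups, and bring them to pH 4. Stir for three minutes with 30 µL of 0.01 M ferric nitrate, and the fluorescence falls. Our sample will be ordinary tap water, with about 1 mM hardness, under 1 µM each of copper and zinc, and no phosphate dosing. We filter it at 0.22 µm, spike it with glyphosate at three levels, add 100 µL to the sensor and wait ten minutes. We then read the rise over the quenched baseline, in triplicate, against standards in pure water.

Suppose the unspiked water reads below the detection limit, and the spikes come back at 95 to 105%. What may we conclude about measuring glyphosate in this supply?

If this gave you a wrong answer despite a clean blank and good recoveries, the likeliest route would be a constant offset, since recovery calculated by subtraction mainly tests the slope. Tap-water metals might, for example, deepen the quenching and hide a little glyphosate.

However, your sample is diluted about 31-fold, leaving roughly 32 µM hardness ions and at most 0.03 µM each of copper and zinc against 96 µM iron. Calcium and magnesium bind carboxyl groups and glyphosate far more weakly than ferric iron at pH 4, and the trace metals are thousands of times scarcer than the iron. Neither should move the baseline appreciably.

Bicarbonate could nudge the pH, or phosphate could bind iron and mimic glyphosate. But you add only tens of micromolar bicarbonate to an acidic mixture further buffered by iron hydrolysis, and the supply isn't phosphate-dosed. A substantial effect should also have disturbed your blank or recoveries.

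You can conclude that the sensor measures glyphosate accurately in this filtered supply over the spiked range, and that pure-water standards are adequate. The unspiked water contains less than your detection limit, which should be quoted for the original sample, about 31 times the in-cuvette value.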